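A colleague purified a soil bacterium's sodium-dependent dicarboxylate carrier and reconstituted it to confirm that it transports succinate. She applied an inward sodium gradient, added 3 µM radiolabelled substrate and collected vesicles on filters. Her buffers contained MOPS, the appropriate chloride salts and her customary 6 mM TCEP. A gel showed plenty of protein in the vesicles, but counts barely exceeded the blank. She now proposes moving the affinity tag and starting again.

Recloning is premature, because a fully functional carrier could give this result in her buffer. The first suspect is TCEP, a tricarboxylate present at 2,000 times the succinate concentration. It is easily dismissed as too large, yet such binding sites seem to accept a pair of carboxylates with extra material protruding. A millimolar additive so chemically similar to the substrate needed testing at the outset.

She should exchange the remaining vesicles into reductant-free buffer, using freeze-thaw cycles to replace their contents too. She should then measure initial rates at 0, 0.1, 0.5, 2 and 6 mM TCEP, each with a protein-free blank and equal sodium and potassium. Every final pH needs checking, since the hydrochloride is acidic. A parallel sample with 6 mM β-mercaptoethanol will show whether reduction itself matters.

If uptake returns, she can keep her construct and use whichever condition preserves the full rate. TCEP at 0.5 mM or below is a reasonable guess, though it is not established across carriers. Before describing the inhibition as competitive, she should see whether extra succinate overcomes it.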